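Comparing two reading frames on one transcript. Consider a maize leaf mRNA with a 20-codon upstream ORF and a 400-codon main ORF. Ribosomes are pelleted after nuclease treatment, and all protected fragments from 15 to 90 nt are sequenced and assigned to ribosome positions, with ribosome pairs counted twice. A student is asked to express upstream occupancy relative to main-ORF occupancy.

The ordinary calculation is appropriate: divide the upstream count by 20, divide the main count by 400, and take their quotient. Trouble can arise when only 27–36 nt fragments are retained, since ribosomes lacking an A-site tRNA leave roughly 21–25 nt footprints that may be disproportionately common on short upstream ORFs. Support for this differs among laboratories, and the student can examine it by comparing fragment lengths between the regions. This preparation retained everything from 15 to 90 nt, so size selection removed neither class and the quotient needs no adjustment.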